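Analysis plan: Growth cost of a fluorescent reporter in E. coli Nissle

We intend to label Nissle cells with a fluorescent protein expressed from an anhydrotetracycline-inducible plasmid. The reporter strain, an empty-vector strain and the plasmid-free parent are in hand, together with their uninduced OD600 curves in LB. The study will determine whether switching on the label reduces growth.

Timing. Inducer will be withheld until OD600 0.5. Adding it at inoculation would give longer curves, but can inhibit cells that carry only the vector. That would exaggerate the reporter's cost against uninduced cells and could conceal it against the vector. The plasmid-free parent cannot rule this out, because it may tolerate the same treatment.

Sampling. Three independent cultures per strain will start at 0.05, with antibiotic omitted for the parent. At 0.5, each will be split between 0.2 µg/mL inducer and solvent, then read half-hourly for four hours within the photometer's linear range.

Validity check. This timing has limited support and may not transfer to Nissle. Analysis will proceed only if the two empty-vector curves overlap. Otherwise, we will delay induction or lower the dose, and verify fluorescence.

Outcome. We will calculate D = log2(OD at two hours / OD at induction) and ΔD = D(induced) − D(solvent). A more negative ΔD for the reporter than for the vector will indicate a cost. A null result will not exclude mild or slow effects.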